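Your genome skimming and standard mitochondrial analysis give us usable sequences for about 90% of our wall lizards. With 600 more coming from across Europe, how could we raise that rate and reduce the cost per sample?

I would keep skimming, but use cheaper libraries, sequence lightly and top up only the samples that fall short. It tolerates degraded DNA and divergent lineages well.

First, check the current failures. If gaps or ambiguous bases recur in the same regions or follow geography, suspect reference mismatch, since wall lizard lineages differ by several percent. A distant reference can produce both, even at high depth. Assembling with GetOrganelle or NOVOPlasty and remapping to a reference for each lineage may rescue these without resequencing, so do this before rejecting samples. Uniformly low depth needs more reads or better tissue, preferably tail muscle, as nucleated red cells make blood a poor source. If only control region repeats fail, mask them.

For cost, ask for a quote on reduced-volume tagmentation libraries in full plates with unique dual indexes. Subsample your existing reads to find the yield giving 30x to 50x mitochondrial depth. If 0.2% of reads are mitochondrial, that is roughly 0.25 to 0.45 Gb each.

If your DNA is intact and you don't need nuclear reads, two overlapping long-range amplicons, barcoded and pooled on Nanopore, can be cheaper, though they add bench work and risk primer dropout. Pooled capture suits museum material, and cytochrome b alone is usually enough to assign maternal lineages.

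Pilot 48 samples spanning your range, including past failures, and compare cost per usable sequence before committing the rest.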